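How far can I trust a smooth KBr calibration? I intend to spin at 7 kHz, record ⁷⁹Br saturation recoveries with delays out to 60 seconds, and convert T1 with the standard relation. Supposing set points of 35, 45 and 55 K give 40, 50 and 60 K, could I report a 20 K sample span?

**Best answer:** Truncated recovery curves would be most people's worry, but 60 seconds covers about six of your longest T1.

Relying on one thermometer is more interesting, because smooth readings can conceal a distorted scale. Around room temperature, T1 can match the set points yet exaggerate the span by half, and sit some 10 K from the bromine shift reading. Nobody knows why, and experience differs between labs, so work there needs checking against the shift and methanol.

That warning concerns a region where T1 barely responds to temperature and its calibration runs out. At 50 K you are well inside the calibrated range, and T1 changes about 6% per kelvin, so a 2% error costs roughly 0.3 K. Use T1 as planned and report the span.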